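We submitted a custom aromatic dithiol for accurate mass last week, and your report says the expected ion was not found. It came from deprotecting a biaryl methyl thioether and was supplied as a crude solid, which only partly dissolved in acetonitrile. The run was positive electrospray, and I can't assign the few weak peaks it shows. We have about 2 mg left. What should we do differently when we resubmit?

Ask for APCI or APPI, or EI if it is volatile enough. Aromatic thiols ionise poorly in positive electrospray, and your product may never have dissolved.

1. Test a speck in dichloromethane or THF, then send about 0.2 mg dry, naming the solvent that dissolves it completely.
2. Include the formula and deprotection conditions, and request negative mode too, which suits free thiols.
3. Ask for a search covering the cyclic disulfide (2.016 below the dithiol), disulfide dimers and incomplete deprotection (14.016 or 28.031 above).
4. If the sulfurs were 2,2′ and you used hot thiolate, include the dibenzothiophene (33.988 below), which could well be the main product.

Run a proton NMR on the remainder first, since you can recover it. If both SH and SMe signals are missing, suspect oxidation or cyclisation.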